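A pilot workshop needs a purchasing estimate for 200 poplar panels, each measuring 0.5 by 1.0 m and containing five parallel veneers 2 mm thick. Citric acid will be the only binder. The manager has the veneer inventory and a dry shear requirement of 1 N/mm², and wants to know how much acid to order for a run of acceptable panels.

Begin with where shear strength comes from. Under heat, the acid esterifies wood polymers at closely contacting surfaces, so the unit to count is the joint. A stack of n plies has n − 1 joints.

Counting both mating surfaces would suggest 2(n − 1) coatings. However, poplar coated on both sides of a joint is prone to severe delamination, so that estimate doubles the purchase and endangers the run. Allow one coating per joint, facing bare wood.

For N panels of area A in square metres, at 134 g/m², it follows that:

Solution mass in grams = 134 × A × (n − 1) × N.

Here that is 53.6 kg of 50% solution, requiring 26.8 kg of acid before spraying losses. Each of the four lower sheets receives 67 g of solution on top. Dry them at 60 °C for six hours, cover with the bare fifth and press at 180 °C through 1.5 MPa (5 minutes), 3.0 MPa (10), 1.5 MPa (2.5) and 0.5 MPa (2.5).

The dose is unoptimised and the one-coating rule rests on qualitative observation, so shear-test a few panels before ordering.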